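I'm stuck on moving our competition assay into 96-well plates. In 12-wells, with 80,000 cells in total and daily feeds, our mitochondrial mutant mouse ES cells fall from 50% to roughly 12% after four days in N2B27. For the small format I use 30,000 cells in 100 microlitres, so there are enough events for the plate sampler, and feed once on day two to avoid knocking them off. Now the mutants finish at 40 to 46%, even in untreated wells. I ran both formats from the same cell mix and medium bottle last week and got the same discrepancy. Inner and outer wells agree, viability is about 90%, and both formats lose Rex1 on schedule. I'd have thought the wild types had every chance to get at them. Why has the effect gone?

My best bet is that the small wells are overcrowded and underfed. You're seeding about 94,000 cells per square centimetre instead of 21,000, with fewer feeds. Contact is plentiful, but scarcity can protect the mutants.

1. The medium may be running out of proline. Wild types appear to kill these mutants by increasing their proline uptake, which represses the ATF4 stress response keeping them alive. Results differ between labs, so test this below. Spent medium may also slow the wild types, especially if it's yellow by day two. Use 200 microlitres and exchange 150 daily, pipetting slowly against the wall.

2. Early confluence may stall both populations and freeze the ratio, even with good viability and normal Rex1 loss. Seed about 7,000 cells per well to match the 12-wells, which also spares proline.

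3. Less likely, your gentler feeding leaves loosely attached mutants that the 12-well feeds remove. Rinse and harvest both formats identically, and gate on live cells.

To separate these, run one plate with 3,500, 7,000, 15,000 and 30,000 cells, each fed daily or only on day two, alongside a 12-well control. Recovery at lower density could reflect space or nutrients, while recovery with feeding alone points to the medium. Include monocultures and counting beads to see whether wild types stall or mutants survive better. To test proline, give some dense wells 0.1 to 0.2 mM on unfed days and look for mutant loss only in cocultures. Avoid excess, since an extra 0.5 mM can kill even wild types.

You should still have enough events, since 2,000 live cells gives the percentage to within about two points. Resuspend in a small volume, or pool duplicate wells. If no condition restores the effect, use 48-wells at about 20,000 cells.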